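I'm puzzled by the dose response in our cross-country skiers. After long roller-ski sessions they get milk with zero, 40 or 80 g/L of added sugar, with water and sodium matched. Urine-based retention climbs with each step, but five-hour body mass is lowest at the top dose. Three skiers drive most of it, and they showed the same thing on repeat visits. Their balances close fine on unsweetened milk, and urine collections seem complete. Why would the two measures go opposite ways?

Most likely those three are losing water in their stools. Concentrated milk drinks can be malabsorbed after hard exercise, even without known lactose intolerance. Urine-based retention counts stool water as retained, and poor absorption also reduces urine output, so retention rises while mass falls. Fluid merely sitting in the gut would still register on the scales.

I'd check these in order:

1. The top dose may cause osmotic diarrhoea. Added to milk's lactose, it makes roughly 13% sugar, which in large volumes can exceed some people's absorption. Lactose alone is unlikely given their unsweetened results, but added fructose or extra lactose would be especially suspect. Try 40 g/L, slower drinking or maltodextrin.
2. They may be leaving some of the sweetest drink or vomiting it. Supervise drinking and weigh the bottles afterwards.
3. They may sweat more during recovery, though probably too little to explain this. Standardise clothing and room temperature.

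Start by asking them privately about loose stools and nausea, including after they left. Then repeat each dose, weighing them hourly and immediately before and after every toilet visit, with urine collected separately. A drop beyond the urine mass indicates stool loss, whereas steady excess loss between visits suggests sweat. If it remains unclear, collect stools and measure breath hydrogen at baseline and every 30 minutes for at least four hours.

Keep all three in the analysis, show individual results, and report net balance from body mass alongside urine output, since urine alone flatters the top dose. Subtract stool water from retention, trying both 75% and 90% of stool mass, and call the ranking unresolved if it changes between them.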